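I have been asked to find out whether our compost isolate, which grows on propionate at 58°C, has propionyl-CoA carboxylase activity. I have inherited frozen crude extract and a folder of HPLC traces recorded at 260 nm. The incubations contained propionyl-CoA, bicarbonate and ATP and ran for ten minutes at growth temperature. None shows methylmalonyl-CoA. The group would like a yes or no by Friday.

Would I see the product even if it were made? Hot extract can hydrolyze methylmalonyl-CoA before it builds up, and the detector sees only the CoA portion. Succinate is a poor fallback, since the mutase may never receive any substrate. My first target should therefore be methylmalonate itself, labeled from bicarbonate.

I will incubate extract at 58°C with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of ATP, MgCl₂ and dithioerythritol in 100 mM Tris, pH 7.8. Samples stopped at 0, 5 and 10 minutes will be dried under nitrogen. I must avoid hot acid, which decarboxylates malonates. After 30 minutes at 70°C in 1:1 MTBSTFA and anhydrous acetonitrile, they can go on the GC-MS.

I need m/z 290, less the natural contribution of roughly 24% of m/z 289. Unlabeled standards will fix that correction and distinguish the isomer succinate by retention time.

If label rises with time and requires both ATP and propionyl-CoA, I can give a qualitative yes. I will also spike extract with methylmalonyl-CoA, because if that survives, the empty traces need another explanation.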